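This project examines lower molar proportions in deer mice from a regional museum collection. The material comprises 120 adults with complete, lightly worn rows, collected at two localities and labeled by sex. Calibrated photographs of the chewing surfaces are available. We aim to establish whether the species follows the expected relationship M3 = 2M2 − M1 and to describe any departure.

Crown length and crown area will be joint primary outcomes. Because area also reflects changes in width along the row, the two can yield opposite departures, and neither is known to be superior. Reversal has limited documentation, so we assume neither its presence nor its direction.

1. We will measure maximum length and width twice per tooth and multiply their means to estimate area. All analyses will use identical specimens for both outcomes.
2. We will compare sexes and localities before pooling.
3. For each outcome, we will calculate individual deviations, D = (M3 − 2M2 + M1)/M1, and a 95% bootstrap interval for the mean.
4. We will test for slope 2 and intercept −1 in reduced major axis regressions of M3/M1 on M2/M1.
5. We will report the direction for length and for area separately. The third molar will be called simply larger or smaller than predicted only if both intervals lie on the same side of zero. In all other cases, inspection of width ratios will precede any developmental interpretation.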